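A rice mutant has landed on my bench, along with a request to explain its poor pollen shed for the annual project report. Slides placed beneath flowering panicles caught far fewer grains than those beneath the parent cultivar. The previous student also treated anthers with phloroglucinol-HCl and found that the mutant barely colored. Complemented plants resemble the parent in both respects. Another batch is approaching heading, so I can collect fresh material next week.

Nearly empty slides result either when anthers hold on to their pollen or when little pollen survives to be shed. Pale staining can accompany either situation. The reagent mostly reports coniferaldehyde residues, which can become scarce in a wall that still has lignin and still opens. Complementation ties both traits to the gene without showing that one causes the other. The evidence for such uncoupling is slim and gives me no frequency for rice, so I need to see these anthers myself.

I will sample at least three plants each of mutant and parent, giving priority to opening and contents.

First, I will cut toluidine blue sections from late buds through freshly flowering spikelets. The parent will set the timetable for septum and stomium rupture, since Arabidopsis stage numbers do not transfer directly. I will also note when grains start to go missing.

Second, I will soak whole anthers in Alexander stain and score full purple grains against shrunken green ones. This shows me the pollen that never reached the slides.

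Third, I will examine survivors for three nuclei with DAPI and test germination in vitro straight after collection.

Fourth, I will clear anthers and compare endothecium autofluorescence on the confocal, using 405 nm light, a 420–530 nm window and unchanged settings. Fading of both signals would support less deposition. Persistent fluorescence would point toward different composition, although only chemistry could prove it.

Fifth, I will give mutant pistils parental pollen to test female fertility, and start reciprocal crosses between heterozygotes and the parent. A heterozygote share below 50% would indicate a gametophytic effect.

I will report failed dehiscence only if opening is absent or delayed with pollen inside. Timely opening with collapsed grains means abortion, with the staining listed separately. For now, my draft will say that lignin content or composition may be altered and that the cause of poor shedding is unknown.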